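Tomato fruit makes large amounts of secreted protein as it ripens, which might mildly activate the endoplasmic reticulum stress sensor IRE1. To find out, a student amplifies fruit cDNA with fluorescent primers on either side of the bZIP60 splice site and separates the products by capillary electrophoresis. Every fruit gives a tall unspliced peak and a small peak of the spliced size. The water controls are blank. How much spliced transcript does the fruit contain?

The small peak cannot yet be counted. PCR across the bZIP60 splice site can generate a spliced-size product from wholly unspliced template, probably because of the double hairpin there. Water contains no template and cannot reveal this. The artifact is known from Arabidopsis, so its size in tomato must be measured.

Amplify replicates of tomato genomic DNA, which has no spliced molecules, at about the samples' unspliced template input. Keep primers, polymerase, cycling and capillary run identical. The spliced-size signal from these reactions is the background to subtract.

Next, dilute the templates to test linearity. If both peaks are linear, calculate spliced over total molar signal for the fruit (f) and genomic DNA (b). Percent spliced is 100 × (f − b) / (1 − b). If the unspliced signal saturates, percentages are inflated. Instead, read copies from a dilution series of in vitro transcribed spliced RNA and subtract the genomic background on the same scale.

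Claim splicing only when the uncorrected signal exceeds the background mean by three standard deviations.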